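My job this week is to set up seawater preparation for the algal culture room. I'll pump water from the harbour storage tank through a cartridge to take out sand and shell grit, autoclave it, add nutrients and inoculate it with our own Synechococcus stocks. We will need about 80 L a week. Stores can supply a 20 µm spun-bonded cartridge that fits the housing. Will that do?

The first move for most people would be to choose a rating below the grit size, and here that is right. I would hesitate if I were harvesting tiny cells downstream, since 20 µm cartridges can cost a third to a half of cultured Synechococcus. But this water is headed for the autoclave, and our cells go in afterwards. Nothing living has to be recovered from it, so I have no reason to go coarser or count cells across the filter. I'll fit the 20 µm cartridge, flush it and prepare the first batch.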